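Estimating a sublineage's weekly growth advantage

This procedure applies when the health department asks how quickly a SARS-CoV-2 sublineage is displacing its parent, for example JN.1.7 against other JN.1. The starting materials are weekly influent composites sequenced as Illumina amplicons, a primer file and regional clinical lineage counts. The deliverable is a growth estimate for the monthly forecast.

1. Fit haplotypes before calculating growth. Real genomes carry mutations beyond their lineage's barcode, sometimes shared with neighbors, so barcode fits can misassign abundance. As circulating genomes change, that error can mimic or hide growth. Depth checks and bootstraps will not detect it.
2. Obtain the full lineage-labeled mutation-annotated tree for the period, including inferred ancestors, because missing diversity limits the benefit.
3. Run WEPP on each sample with that tree, the reads, primers and reference. It selects candidate genomes by read placement, fits them to allele frequencies, and refines the set, so extra mutations are explained by genomes that carry them.
4. Sum haplotypes into nonoverlapping groups, including aliased descendants, so each counts once. If indistinguishable haplotypes span both groups, pool them and withhold the growth estimate.
5. Treat rare early detections cautiously, since a 1% haplotype needs roughly 2,500× total coverage.
6. Regress ln(child share/parent share) on week, using weeks with both present. The slope is the weekly advantage.
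7. Compare with clinical trends as an independent check, allowing roughly a week's lag.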